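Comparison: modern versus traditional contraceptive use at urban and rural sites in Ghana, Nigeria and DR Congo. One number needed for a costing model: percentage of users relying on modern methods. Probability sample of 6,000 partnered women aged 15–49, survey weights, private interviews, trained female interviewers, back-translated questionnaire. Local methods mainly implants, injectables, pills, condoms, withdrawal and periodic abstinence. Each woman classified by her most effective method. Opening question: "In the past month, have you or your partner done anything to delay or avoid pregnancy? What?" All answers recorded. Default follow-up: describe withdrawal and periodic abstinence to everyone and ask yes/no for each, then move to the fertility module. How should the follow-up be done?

Your percentage will be built from the methods women name, so it depends on each method having a fair chance of being mentioned. Private interviews, female interviewers and back-translation reduce embarrassment and mistranslation, and the sampling and weights address who is represented. None of them ensures that a woman thinks of her method as an answer to your opening question.

Withdrawal and periodic abstinence are easily missed because people may not regard them as contraception, and your follow-up deals with that. Could prompting overcount them? Some women might agree to a loose description, but your question is about avoiding pregnancy, and any stray yes from a woman who has also reported a modern method is overridden by the ranking.

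That protection depends on the modern method having been reported, though, and modern methods get only the unprompted question. A woman whose implant was inserted two years ago, or whose last injection was ten weeks ago, may reasonably say she has not done anything in the past month. Another may omit condoms because they are occasional or she associates them with preventing infection. Recording every answer cannot recover one that was never given.

If such a woman says no to both prompts, she disappears from the users. If she says yes to either, she is counted as a traditional user. Both errors lower the modern share. For illustration, take 100 users, of whom 70 use modern methods. If 14 of those go unmentioned and half of them report a traditional method too, you get 56 out of 93, or 60% instead of 70%. Studies disagree on how much modern use goes unmentioned without prompting. The real omission rate is unknown, but it could vary with the method mix and so distort your country and urban–rural comparisons as well. A large sample would not shrink this bias.

I would keep the opening question and extend the follow-up to every method, asking all women regardless of their first answer. Briefly describe implants, injectables, pills, condoms, withdrawal and periodic abstinence and take a yes or no for each, then cover IUDs, sterilization and any other method. Word the long-acting items as ongoing protection during the past month, whenever the method was started. Classify each woman by the most effective method from her combined answers, and then move to the fertility module.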